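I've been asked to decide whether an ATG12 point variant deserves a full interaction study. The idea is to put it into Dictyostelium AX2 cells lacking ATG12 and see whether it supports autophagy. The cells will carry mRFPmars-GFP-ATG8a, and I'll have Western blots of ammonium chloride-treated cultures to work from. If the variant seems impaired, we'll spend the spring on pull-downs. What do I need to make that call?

First I need to settle which band counts. My habit is to look for free GFP, but with this construct and treatment it is undetectable even in wild type. I could stare at an empty 26 kDa region and wrongly write the variant off as inactive. The product that does appear is RFP-GFP in one piece, and deleting ATG12 or ATG16 reduces it. That is what I'll measure.

I'll need wild type and the plain knockout beside the variant, plus the knockout restored with normal ATG12. I should choose lines with comparable reporter levels. All will get two rounds of 100 mM NH4Cl, two hours per round, which is a serviceable schedule even if it isn't a proven optimum. Then they go directly into hot SDS buffer.

I mustn't trim away anything between 20 and 100 kDa. I expect the whole reporter at roughly 70 kDa and the pair at roughly 54, give or take our linkers. To assign them, I'll use antibodies against GFP, RFP and ATG8a. The upper band should show with all three, while the lower should lack ATG8a.

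For numbers, I'll take the anti-GFP signals and divide the pair by the sum of the pair and the whole reporter. That index is unvalidated, so I'll use it only for relative comparisons among cultures handled alike.

How much can I claim? The likely story is that autolysosomes digest ATG8a while the fluorophores survive. It fits with the knockouts having a smaller share of autolysosomes, though they still form some. Yet cutting elsewhere in the cell or in the lysate isn't excluded, so my report will say "reduced reporter cleavage, consistent with impaired autophagy" if the band is low.

My rule is set. If the variant repeatedly gives less joined product than wild type and the normal rescue, I'll recommend the pull-downs.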